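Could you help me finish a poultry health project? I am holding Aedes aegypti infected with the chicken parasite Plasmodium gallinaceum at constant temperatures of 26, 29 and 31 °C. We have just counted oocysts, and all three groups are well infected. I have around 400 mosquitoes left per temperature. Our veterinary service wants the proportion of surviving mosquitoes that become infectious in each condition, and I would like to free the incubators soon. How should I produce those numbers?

Keep the cages running and measure what share of oocyst-positive mosquitoes go on to have gland sporozoites at each temperature. Your counts show establishment, but heat damage can continue afterwards. With Plasmodium falciparum in laboratory Anopheles gambiae, this conversion collapses above 28 °C, so oocysts overstate infectiousness roughly sevenfold at a constant 30 °C. That size is tentative, and your parasite's limits may differ, so please don't borrow it.

1. Dissect glands from about 25 mosquitoes per group daily, continuing until prevalence has clearly flattened. A low value that is still rising only shows delay.

2. Divide each plateau by that group's oocyst prevalence, O, for a first estimate of conversion, C. A plateau far below O means established infections are failing.

3. Fit midgut and gland data jointly at each temperature, treating gland positives as binomial with probability O × C × F(t). F(t) is the fraction of successful infections completed by day t, which keeps speed separate from success.

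4. Report O × C with an interval, and give mortality separately.

Tell the veterinarians that these figures describe sporozoite presence at constant temperatures and need rechecking under farm conditions.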